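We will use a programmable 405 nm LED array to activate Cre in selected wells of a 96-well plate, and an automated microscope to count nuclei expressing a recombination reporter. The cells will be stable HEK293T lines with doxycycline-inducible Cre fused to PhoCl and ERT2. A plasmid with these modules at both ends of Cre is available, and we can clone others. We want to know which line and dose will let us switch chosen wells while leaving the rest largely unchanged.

**Outcome.** We will judge each line by its fraction of reporter-positive cells in lit wells against doxycycline-only wells. Photoconversion and low background will not qualify a line, because in these cells the flanked protein can show both and give no detectable recombination. Forcing it into the nucleus with 4-hydroxytamoxifen does not rescue it.

**Construct.** Our default will be Cre-PhoCl-ERT2-ERT2, whose advantage in HEK293T cells is established. It will have full-length Cre, a free N-terminus, and a flexible seven-residue glycine-serine linker between the anchors. One cleavage removes both. This addresses two unproven explanations for the failure, namely incomplete cleavage at two sites and the failing version's lack of Cre's first 16 residues.

**Expression.** The second ERT2 reduces leak without abolishing it, and high expressers give at best about twofold more recombination with light. We will sort for low expressers before adding the reporter, then titrate doxycycline, beginning with 2 and 10 nM.

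**Treatment.** Each line will have untreated, light-only, doxycycline-only and doubly treated wells, with constitutive Cre as the positive control. After about 24 hours of induction, we will refresh the medium and give three 30-second pulses at 0.5 mW/mm², four hours apart. This schedule is workable, though not shown to be optimal.

**Imaging.** We will photograph PhoCl immediately after illumination, since its red fades within minutes. Reporter counts will follow five to six days after induction.

**Decisions.**

1. If constitutive Cre fails, we will fix the reporter or delivery first.
2. If expressed PhoCl does not turn red, we will correct the wavelength or light dose.
3. If both checks pass but light adds nothing to a flanked line's low background, we will replace it. That result reveals the failure without explaining it.
4. If a flanked line gives enough recombination above its doxycycline-only wells, we will keep it.
5. Otherwise, we will use the tandem line. Because lower expression also reduces light-induced switching, we will adopt the lowest dose that yields enough recombined cells.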